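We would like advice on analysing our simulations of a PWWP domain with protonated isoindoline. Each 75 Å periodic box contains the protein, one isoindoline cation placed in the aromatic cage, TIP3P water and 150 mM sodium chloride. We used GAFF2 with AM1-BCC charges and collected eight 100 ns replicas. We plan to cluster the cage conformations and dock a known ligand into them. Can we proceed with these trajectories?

Aromatic probes can stack with each other even when they carry the same charge, provided they have neighbours to meet. In boxes near 1 M, this can reduce the supply of free probes, and a repulsive dummy atom at each ring centre is the remedy. Your box holds a single isoindoline, whose periodic images are 75 Å away. It has no partner to stack with, so go ahead with the trajectories you have.

1. Remove the initial equilibration period and align the frames on the protein backbone.
2. Track the distance from probe to cage, and separate occupied frames from any in which the probe has left.
3. Group the frames by cage side-chain RMSD, keeping the small clusters, and note which states recur across replicas.
4. Compare representatives by pocket volume and cross-cage distance, and view each one.
5. Delete the probe and dock your ligand, aiming for an RMSD under 2 Å if you have a crystal pose.

Contacts between isoindoline and the cage's own rings are part of the binding you set out to sample.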